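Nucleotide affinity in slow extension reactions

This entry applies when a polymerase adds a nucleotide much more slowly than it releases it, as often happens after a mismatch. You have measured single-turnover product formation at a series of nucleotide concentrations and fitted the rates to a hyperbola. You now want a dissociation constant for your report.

1. Record the midpoint as Km. It can exceed net Kd severalfold or more, possibly because a second nucleotide hastens chemistry.
2. Titrate nucleotide against enzyme carrying a conformational fluorophore, with excess dideoxy-primed DNA. This gives net Kd without reaction.
3. Collect stopped-flow and quench traces with an extendable primer, because blocking can change binding.
4. Fit everything globally, so that one mechanism explains both binding and product. Include nucleotide activation only if needed, since evidence for it is limited to one system.
5. Report both constants with their primers to prevent confusion.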